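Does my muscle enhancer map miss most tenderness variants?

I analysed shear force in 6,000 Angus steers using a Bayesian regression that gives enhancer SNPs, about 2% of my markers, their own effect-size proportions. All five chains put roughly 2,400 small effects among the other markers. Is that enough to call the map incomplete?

Not yet. Even with a perfect map, models like BayesRC can shift weak effects onto linked markers in the bigger class. This can involve hundreds or thousands of effects, however well the chains agree.

To find your own level, generate phenotypes from your steers' genotypes with only enhancer variants causal, preserving heritability, sample size and class sizes. Refit replicates, then repeat with progressively more causal variants elsewhere. Report each setup that reproduces your counts by class and component. If the enhancer-only setup does, completeness remains unresolved. Discount the outside effects only if the simulations leak substantially.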